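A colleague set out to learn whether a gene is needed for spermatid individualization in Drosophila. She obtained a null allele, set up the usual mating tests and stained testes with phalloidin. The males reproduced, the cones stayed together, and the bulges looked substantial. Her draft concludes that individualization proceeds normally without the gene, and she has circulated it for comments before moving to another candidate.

The observations are useful, but they do not support that conclusion even when taken together. Offspring show that some cysts made sperm. The stain shows that cones traveled, which they can do without enclosing spermatids or expelling cytoplasm. All her findings are compatible with outright failure in about half the cysts. Such concealed failure is thinly documented and its frequency is unknown, so she needs to look at the finished cysts herself.

The essential addition is transmission electron microscopy. She should settle on an equivalence margin, then cross-section testes from several null males and matched controls aged two to four days.

Staging comes before scoring, because shared cytoplasm is normal early on. Eligible cysts lie centrally and contain differentiated mitochondrial derivatives, with the major one electron-dense. Since that darkening precedes individualization, the controls must establish how often unfinished cysts qualify.

Every eligible cyst then needs two separate judgments. The first is whether each of its 64 spermatids has a membrane around a single axoneme and its derivatives. Grouped axonemes in common cytoplasm, often with swollen minor derivatives, mark failure. The second is whether cytoplasm has been cleared, as large fingers can survive enclosure. Persistent active effector caspase behind the bulge would corroborate this fault, if the null stains at all.

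She should count cysts once, present defective fractions by male, and require both scores to meet her margin. Two or three testes can expose a gross defect, but even 30 flawless cysts leave a 95% upper bound near 10% by the 3/n rule, and higher with clustering.

She should also inspect earlier mitochondrial development and axonemal tubulin polyglycylation, since faults there would prevent her from claiming a direct role. Partial failure would indicate a contributing gene, whose overlap with other pathways she could test in double mutants.

For now, the draft should read, "Null males are fertile and cone movement appears normal. A requirement in individualization remains possible."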